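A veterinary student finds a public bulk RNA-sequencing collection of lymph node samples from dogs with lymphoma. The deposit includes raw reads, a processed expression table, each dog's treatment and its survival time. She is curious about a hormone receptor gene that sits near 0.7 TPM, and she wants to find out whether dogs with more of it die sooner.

**Why might the deposited table be insufficient?**
With so few reads, another standard pipeline could reorder the dogs and change her conclusion.

**What should she do?**
She should name a primary pipeline beforehand, requantify the reads with a different one, and correlate the two versions. Using identical dogs and covariates, she then fits a Cox model to each log expression, scaled as (x − mean)/SD.

**What belongs in her report?**
She gives both per-SD hazard ratios, their intervals and the correlation. The supporting evidence is sparse and human, so her comparison shows whether processing matters here.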